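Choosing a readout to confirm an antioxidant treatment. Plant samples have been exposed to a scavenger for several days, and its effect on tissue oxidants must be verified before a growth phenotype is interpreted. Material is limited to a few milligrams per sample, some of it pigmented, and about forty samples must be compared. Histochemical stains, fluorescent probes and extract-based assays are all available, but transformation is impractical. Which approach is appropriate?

For a peroxide scavenger, use an Amplex Red assay on extracts as the main readout. It is sensitive enough for a few milligrams, and forty samples fit in duplicate on two plates with standards.

- Rinse, blot, weigh and freeze tissue promptly. Grind it frozen, extract in about 100 µL of cold phosphate buffer with insoluble PVPP to remove phenolics, spin, and assay immediately.
- Use 50 µM reagent and 0.1 U/mL horseradish peroxidase at pH 7.4 for 30 minutes in darkness. Read at about 540 nm excitation and 590 nm emission against 0.1 to 10 µM standards.
- Subtract a catalase-treated blank for each sample, and check recovery of a peroxide spike in each group. Pigment and carried-over scavenger can both suppress the signal and mimic success. If recovery is poor, dilute further or extract in acid and neutralise.

Add NBT staining for superoxide on a subset, and make it the main readout if superoxide is the target. Days of potassium iodide can raise superoxide in Arabidopsis petals even as peroxide falls. The direction varies between systems, so compare treated and mock samples before attributing the phenotype to peroxide loss alone. DAB is the best fallback when extracts misbehave or location matters, as ethanol clearing removes most pigment, although it is only semiquantitative. H2DCFDA suits cellular detail but is too sensitive to loading and light for this comparison.

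Try the whole procedure on spare tissue before committing the forty samples.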